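A hasty reader of rat feeding records would conclude that small meals are especially satisfying, gram for gram. But the usual score, waiting time divided by meal size, assumes no baseline wait and no food left from earlier meals. Both omissions get credited to the latest meal, which flatters small ones.

Likewise, brain scans decomposed into only a few networks seem to show dense connections that differ greatly between people. Some are probably spurious, arising because separate signals have been forced together. In each case, an analyst's untested constraint can come back looking like biology.

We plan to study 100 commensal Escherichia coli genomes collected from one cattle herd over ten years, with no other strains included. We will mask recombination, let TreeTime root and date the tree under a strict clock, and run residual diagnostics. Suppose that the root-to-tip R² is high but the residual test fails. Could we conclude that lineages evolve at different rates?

Here too, something uncertain is settled beforehand, and the fitted quantities must make up for any mistake.

| Case | Imposed | Left to adjust | Tempting conclusion |
|---|---|---|---|
| Rats | No baseline or leftovers | Satiety per gram | Small meals satisfy more |
| Brains | Few networks | Connections | People differ greatly |
| Tree | Regression's root | Branch durations | Rates vary |

A misplaced root gives branches durations that don't suit their substitution counts, so some look fast and others slow. Unlike the feeding score, the dates have no predictable direction of error.

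You could not yet conclude that rates vary. Even with a perfectly strict clock, about a third of TreeTime fits can fail the residual test in a stable population gaining ten substitutions a year, whereas fits given the true root rarely do; the proportion may differ for your herd. A high R² doesn't validate the root. Refit in BactDating with a strict clock and updateRoot=TRUE, compare the root placements, and test residuals on posterior trees, reporting the median p-value. Only if failure persists should you pursue rate variation, alongside leftover recombination, population structure and weak temporal signal.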